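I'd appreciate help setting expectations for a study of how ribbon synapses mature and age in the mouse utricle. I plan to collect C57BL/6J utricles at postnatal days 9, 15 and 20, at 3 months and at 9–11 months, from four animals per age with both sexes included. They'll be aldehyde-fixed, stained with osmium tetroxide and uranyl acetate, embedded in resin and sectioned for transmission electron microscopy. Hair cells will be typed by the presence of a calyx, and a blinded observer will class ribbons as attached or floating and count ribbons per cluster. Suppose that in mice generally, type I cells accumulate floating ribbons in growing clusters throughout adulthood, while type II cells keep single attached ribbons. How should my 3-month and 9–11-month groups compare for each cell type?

The first thing I'd weigh is the strain. C57BL/6J mice carry a Cdh23 variant that affects tip links and causes progressive hearing loss, which will be under way in your older group. To change your comparison, it would have to halt ribbon accumulation in utricular type I cells or detach ribbons in type II cells. Its effects are mainly cochlear, however, and vestibular function is comparatively well preserved at these ages. Since you are supposing that the pattern holds in mice generally, there is little reason to expect this strain to be an exception. A second strain would matter only if you wanted to establish that generality from your own data.

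The other consideration is sectioning. A thin section can miss an anchor, making an attached ribbon look free, and it will catch only part of a cluster. You will therefore score some false floaters in both cell types and underestimate cluster sizes. To create or erase an age trend, though, ribbon or anchor dimensions would have to change substantially between the adult groups. More likely, you will get a similar background at both ages and a somewhat compressed difference in cluster size. Clusters lying well away from the membrane are hard to explain by a missed anchor, and a few serial runs would give you true cluster sizes.

I would expect type I cells at 9–11 months to show a higher proportion of floating ribbons, more frequent clusters and more ribbons per cluster than at 3 months, when some should already be present. Type II cells should look much the same at both ages, with single attached ribbons and a steady background of apparent floaters from sectioning. Your premise gives the direction of the type I change but not its size, and I would describe it as progression into middle age, since 9–11 months is not yet old for a mouse.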